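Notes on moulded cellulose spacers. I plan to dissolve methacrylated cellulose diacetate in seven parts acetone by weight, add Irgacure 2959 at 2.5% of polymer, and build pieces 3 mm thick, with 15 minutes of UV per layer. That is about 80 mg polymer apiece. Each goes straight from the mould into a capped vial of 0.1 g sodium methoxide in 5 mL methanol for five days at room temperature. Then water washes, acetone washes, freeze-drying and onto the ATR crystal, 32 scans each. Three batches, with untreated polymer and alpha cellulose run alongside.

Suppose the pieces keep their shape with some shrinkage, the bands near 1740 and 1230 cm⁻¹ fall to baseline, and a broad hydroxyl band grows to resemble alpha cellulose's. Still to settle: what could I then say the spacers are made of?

The 1740 and 1230 cm⁻¹ bands are the ester C=O and acetate C–O stretches. Losing both while gaining hydroxyl means the acetates have been removed.

ATR samples only the outer micrometre or two, so could the core still be acetylated? That would need the reagent to run out or fail to get in. Each vial holds about 1.9 mmol methoxide against roughly 0.7 mmol acetate, and methanolysis is catalytic anyway. The pieces enter as gels cast at nearly 90% solvent, with no drying to close them up. Taking a rough diffusion coefficient of 10⁻⁶ cm²/s, the 1.5 mm to the centre takes about six hours. Five days leaves ample margin even with shrinkage, so an unreacted core is unlikely.

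Methacrylate esters also absorb near 1720–1740 cm⁻¹, so any surviving ester crosslinks are too few to register.

I can describe the spacers as essentially regenerated cellulose, made by deacetylating photocured methacrylated cellulose diacetate, with no residual ester detectable by ATR-FTIR.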